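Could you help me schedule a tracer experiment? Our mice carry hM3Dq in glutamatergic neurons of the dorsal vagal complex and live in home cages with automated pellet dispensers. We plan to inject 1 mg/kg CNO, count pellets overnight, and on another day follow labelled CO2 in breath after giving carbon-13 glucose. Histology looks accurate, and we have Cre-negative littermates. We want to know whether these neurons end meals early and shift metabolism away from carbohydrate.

The usual design compares one standard dose with vehicle in both genotypes, but it cannot distinguish your hypothesis from a general metabolic slowdown. At 1 mg/kg, strong brainstem activation can push mice towards torpor. A cooling mouse takes fewer pellets and oxidises less glucose, just as you predict. Histology and littermate controls would still look perfect, since the intended neurons cause the slowdown.

I would settle the dose before spending any tracer.

1. Borrow calorimetry cages, because pellet counts and breath enrichment do not give total expenditure. Acclimate for three days and collect three baseline days. Log the ambient temperature, as ordinary rooms are cool enough to favour torpor.
2. Give vehicle and 0.03, 0.1, 0.3 and 1 mg/kg CNO in separate sessions. Take thermal images beforehand and 2 and 24 hours afterwards.
3. From gas exchange in ml/h, obtain expenditure in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000, respiratory exchange ratio (RER) as VCO2/VO2, and fat oxidation in mg/h as 1.67 × (VO2 − VCO2). Plot each hour, since expenditure may recover long before RER does.
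4. Carry forward the smallest dose that changes feeding while leaving temperature and expenditure intact. Everything else depends on this choice. Around 0.03 mg/kg is a reasonable first guess, though the evidence is limited to one circuit and your own curve must decide.
5. Run the pellet and breath sessions at that dose. For the fuel measurements, withdraw food an hour before daytime dosing so that unequal eating cannot explain the difference, and check whether RER sinks beyond the vehicle plateau. Delayed stomach emptying remains a possible contributor.
6. Test conditioned taste avoidance before calling smaller meals satiety, since a warm mouse can still feel sick.

Keep the higher doses as separate results. Should every effective dose suppress metabolism, describe the feeding, fuel and temperature changes as one combined response.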